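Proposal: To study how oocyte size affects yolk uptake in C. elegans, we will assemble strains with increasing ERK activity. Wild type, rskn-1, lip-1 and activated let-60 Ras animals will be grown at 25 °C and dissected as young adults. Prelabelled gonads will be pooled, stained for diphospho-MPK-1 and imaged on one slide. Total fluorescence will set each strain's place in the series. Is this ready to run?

Review: Variation between slides is the customary objection, but pooling the gonads answers it. My concern is that the series is ordered by an intermediate event, while the question concerns its consequence. An early sign can appear without the remaining steps following, so counting it inflates the outcome. In MYC-driven mouse prostate tumours, for instance, glands lose their muscle sheath before they invade, and scoring bare glands overcounts invasive cancer.

Here phosphorylation is the early sign, and control of oocyte growth is the outcome. A bright strain could be ranked too high, and its yolk uptake blamed on excess signalling that it lacks.

The rskn-1 mutant is such a strain. It has extra diphospho-MPK-1 in the gonad loop, yet the mutation suppresses activated Ras and enhances weak mpk-1, as reduced signalling would. Ras-driven small oocytes are linked instead to premature activation in early pachytene. Nor can lip-1 be placed in advance, since laboratories disagree on its direction.

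Please score early pachytene, midpachytene, loop and proximal oocytes separately. Cross rskn-1 and lip-1 into both weak mpk-1 and activated let-60, and measure oocytes at 20 and 25 °C. Count a mutation as raising output only if it suppresses the former and enhances the latter.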